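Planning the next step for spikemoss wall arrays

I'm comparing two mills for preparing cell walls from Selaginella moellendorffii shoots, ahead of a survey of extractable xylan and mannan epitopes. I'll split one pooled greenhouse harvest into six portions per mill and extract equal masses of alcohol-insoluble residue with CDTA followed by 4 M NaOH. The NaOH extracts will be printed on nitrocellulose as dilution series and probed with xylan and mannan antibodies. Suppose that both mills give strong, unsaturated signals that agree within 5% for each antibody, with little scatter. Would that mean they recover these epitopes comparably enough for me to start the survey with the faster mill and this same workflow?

It helps to remember that this kind of array was built around flowering plant walls. It works because CDTA removes much of the pectin, strong alkali releases hemicelluloses, those polymers stick to nitrocellulose, and antibodies recognise their structures. Spikemoss is a distant relative, so each step deserves a moment's thought. Its walls do contain xylans and mannans, however, and strong signals would show that both are being released, retained and recognised.

Next, consider whether the mills could agree for a false reason. Overloaded spots or a saturated detector can make different amounts look equal, but your dilution series and unsaturated signals address that. Noisy preparation can hide a difference, but six portions per mill with little scatter would expose one large enough to matter. Pooling the harvest is right, too, because it keeps variation between plants out of a comparison between machines.

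The chemistry does set some limits. Sodium hydroxide strips acetyl groups, and some polymer may remain in the residue or leave with the CDTA. Those points would matter if you wanted native acetylation or total wall content. You want extractable epitopes, and you are comparing the same fraction that the survey will use. If one mill shifted much material into or out of that fraction, you would expect the signals to differ. Likewise, using equal masses of residue hides differences in preparation yield, but your survey will be on that same basis.

Finally, a faster mill might heat the sample or leave coarser particles. Your comparison already includes any effect those have on the final measurement, in the tissue you care about.

Yes, you could be confident that the two mills recover these extractable xylan and mannan epitopes comparably enough for your purpose. Start the survey with the faster mill and the same workflow.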